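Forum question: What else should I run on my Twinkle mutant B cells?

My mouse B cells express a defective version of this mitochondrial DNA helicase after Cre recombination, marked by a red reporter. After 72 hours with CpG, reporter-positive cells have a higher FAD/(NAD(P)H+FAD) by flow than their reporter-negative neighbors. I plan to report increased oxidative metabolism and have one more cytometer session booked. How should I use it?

Best answer: Challenge the cells with oligomycin and watch NAD(P)H. Take a baseline, add the drug (titrate near 10 µM), and keep sampling until the signal levels off. Respiring cells accumulate NADH when ATP synthase stops, so your reporter-negative cells should brighten. Roughly 5 µM FCCP should then undo that. A nearly flat trace in the positives points toward a respiratory defect.

Your baseline cannot settle this. Although sudden inhibition lowers the ratio, B cells that have long struggled to copy mitochondrial DNA can stay about as dim in NAD(P)H as resting cells, with FAD unchanged or higher. The ratio therefore looks oxidative even as respiration falls.

Bring resting cells of both genotypes to look for that pattern. Split everything between glucose-free and glucose-containing media 45–60 minutes beforehand, since mutants relying on glycolysis may react more strongly to sugar. Keep the temperature constant, verify that the reporter affects neither channel, and plot each signal separately.

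This reversal rests on few replicates, and results elsewhere vary, so check oxygen consumption in sorted populations before writing your conclusion.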